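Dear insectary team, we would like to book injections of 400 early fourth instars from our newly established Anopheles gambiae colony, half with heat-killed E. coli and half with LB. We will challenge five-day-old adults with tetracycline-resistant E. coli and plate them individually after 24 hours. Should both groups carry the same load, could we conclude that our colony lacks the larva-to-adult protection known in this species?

Dear colleagues, before attributing an absence to your animals, consider whether the treatment would produce the effect in animals known to be capable of it. Yours is a one-off, degradable stimulus, assessed in a different life stage. If protection needs ongoing stimulation, capable and incapable hosts will look alike once the material has gone.

The killed bacteria probably won't last into adulthood, so you risk blaming the colony for a property of the inoculum. Even in mosquitoes that can be protected, heat-killed E. coli performs about like sterile injury. It is live E. coli, or undegradable beads, that reduces adult loads by approximately 60–80%. Persistence is an unproven explanation, and the evidence covers just one colony.

We suggest changing the booking to make live, tetracycline-sensitive E. coli the principal arm, at about 34,000 colony-forming units in 69 nL. Plate challenged adults on tetracycline so that carryover cannot inflate your counts. Retain both original arms, and add untreated larvae and larvae given 1 µm carboxylate-modified microspheres at 0.2% solids, to separate persistence from infection. Allow for three trials with at least ten adults per arm and sex. If neither live cells nor beads protect, let us verify delivery before you call the colony different.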